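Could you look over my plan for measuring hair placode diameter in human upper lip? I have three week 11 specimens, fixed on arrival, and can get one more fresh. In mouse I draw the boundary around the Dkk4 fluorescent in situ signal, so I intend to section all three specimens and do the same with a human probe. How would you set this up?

You could record placodes as missing, because DKK4 generally stays at background in uncultured human fetal skin despite active WNT signalling. Draw boundaries using EDAR and morphology instead.

Evidence is limited, so check DKK4 on spare sections. Validate its probe on fresh skin cultured on filters for about 20 hours at 37°C in DMEM with 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated skin stains, blank native placodes mean below detection. Otherwise, troubleshoot. Measure only uncultured specimens, since culture itself induces DKK4.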